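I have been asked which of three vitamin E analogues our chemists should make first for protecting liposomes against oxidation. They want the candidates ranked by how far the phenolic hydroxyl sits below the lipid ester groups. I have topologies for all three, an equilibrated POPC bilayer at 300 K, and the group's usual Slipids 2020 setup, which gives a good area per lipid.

My ranking uses the esters as its ruler, and area cannot vouch for them. The 2020 release improves headgroup and glycerol order, but it levels the two esters and roughly quadruples the sn-1 order error.

I'll first run pure POPC with both it and original Slipids. For each upper-chain hydrogen, I'll compare S = ⟨3cos²θ − 1⟩/2 with NMR, θ being the C–H angle to the membrane normal. Paired sn-1 hydrogens at C2 and C3 should agree within 0.02, and the sn-1 ester should lie deeper than sn-2 beyond block-averaged error. I expect to choose the original. Effects on solutes are untested, so I'll rank with both before recommending a synthesis.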